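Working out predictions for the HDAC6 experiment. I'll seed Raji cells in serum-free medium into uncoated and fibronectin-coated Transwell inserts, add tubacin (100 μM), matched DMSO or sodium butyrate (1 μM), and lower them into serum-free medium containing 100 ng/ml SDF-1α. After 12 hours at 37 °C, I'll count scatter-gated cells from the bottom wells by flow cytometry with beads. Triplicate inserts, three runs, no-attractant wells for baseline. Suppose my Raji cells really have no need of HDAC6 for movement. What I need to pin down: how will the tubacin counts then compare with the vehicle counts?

The bottom-well count reflects how many cells both cross the membrane and remain intact enough to fall in the scatter gate. Tubacin inhibits HDAC6 fairly selectively in cells at roughly 2–10 μM. At 100 μM it is at least tenfold above that range, with no serum protein to bind it, and lymphoid lines are vulnerable to killing at much lower concentrations. Slower division would have only a modest effect over 12 serum-free hours, but that is ample time for injured cells to stop moving or die.

Tubacin counts will therefore probably fall well below vehicle on both insert types, even though movement doesn't require HDAC6. Matched DMSO and no-attractant wells won't distinguish toxicity from impaired migration. Nor will 1 μM butyrate help, since it needs roughly millimolar levels to inhibit other HDACs.

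I should titrate tubacin to the lowest dose that raises acetylated tubulin, shorten the assay to about four hours, and measure viable counts and annexin V in parallel wells without inserts. At a selective, nontoxic dose, counts should match vehicle.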